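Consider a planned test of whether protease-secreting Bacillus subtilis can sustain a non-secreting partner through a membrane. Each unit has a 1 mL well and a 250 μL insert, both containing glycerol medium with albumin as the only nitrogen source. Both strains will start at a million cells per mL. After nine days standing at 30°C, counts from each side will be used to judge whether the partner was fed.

Put the producers in the 1 mL well. This follows from what the final counts depend on: all cells draw on one connected nitrogen supply, which only producers unlock.

With density d and volume V for non-producers (n) and producers (p), the starting non-producer share is

f = dₙVₙ/(dₙVₙ + dₚVₚ).

Producers in the well give 250,000/1,250,000, or 20%, and both strains grow. Reversing them gives 80%, at which both can stay flat for nine days, concealing the capacity for rescue.

Why should f matter? If uptake is equal per cell, producers recover roughly 1 − f of the released food while paying for all the enzyme. That is the probable explanation, but non-producers might instead exhaust carried-over nutrients and merely postpone growth. Neither account is proven, and both favour the same placement.

Results are not uniform between labs, so check yield by varying f and albumin concentration with producer numbers fixed, following each culture to its plateau. That measures the effect without identifying its cause. For the rescue itself, use f = 0.2.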